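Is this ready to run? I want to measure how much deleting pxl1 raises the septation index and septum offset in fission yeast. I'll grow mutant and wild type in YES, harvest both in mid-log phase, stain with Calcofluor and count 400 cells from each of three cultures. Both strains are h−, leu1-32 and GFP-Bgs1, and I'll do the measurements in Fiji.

Growth phase is the first thing people query with a septation index, but you have matched it.

I'd hold off for another reason: a protein that performs the process you're scoring has something attached to it. Such additions can change molecular contacts, and need not matter equally in two settings. Peptide chemists find that a FLAG tag tolerated by one ring-forming enzyme can stop another, possibly because of its charge.

Your two settings are wild type and pxl1Δ, and in this case the tag is known to favor the mutant. GFP-Bgs1 partly suppresses its ring sliding and septation defects, while wild-type septa are centered anyway. Your comparison would make Pxl1's contribution look too small, even with Calcofluor as the readout.

Add wild type and pxl1Δ with untagged Bgs1, keeping the other markers identical, and take your main result from them. Expect nearly half of those mutant cells to be septated, and about 30% of their septa to be over 10% of cell length off center. Count multiseptated cells separately, and use the tagged pair to measure how much the fusion hides.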